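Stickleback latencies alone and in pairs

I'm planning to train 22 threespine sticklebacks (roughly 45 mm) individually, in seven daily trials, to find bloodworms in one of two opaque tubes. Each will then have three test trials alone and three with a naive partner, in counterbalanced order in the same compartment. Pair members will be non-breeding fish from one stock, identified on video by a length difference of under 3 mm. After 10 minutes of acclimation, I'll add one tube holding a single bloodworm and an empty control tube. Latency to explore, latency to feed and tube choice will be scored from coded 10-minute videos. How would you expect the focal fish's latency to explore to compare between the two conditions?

The length difference used for identification is worth a moment's thought, because relative size can affect competition in sticklebacks and there is only one bloodworm to win. To change the comparison, it would have to make the focal fish hold back from its partner enough to cancel the effect of having company. A gap of under 3 mm is less than 7% of body length, well within what is normal among shoalmates. These are also non-breeding fish from one stock, so territorial aggression should be low. Any slight size advantage would bear more on who gets the worm than on when exploration begins, so the identification method is fine.

I would expect the focal fish to start exploring sooner with a partner than alone. Sticklebacks are shoaling fish, and an isolated individual tends to spend longer motionless or near cover. A companion lowers perceived risk even if it knows nothing about the tubes. It is also a potential competitor, which gives the trained fish a reason to move promptly, so both effects push in the same direction.

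The size of the reduction is harder to predict. It should be greatest in hesitant individuals and smallest in those that already set off quickly after training. Compare each fish's three paired trials with its three solo trials, treating the 22 focal fish as the replicates. Counterbalancing will keep continued learning from favouring either condition.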